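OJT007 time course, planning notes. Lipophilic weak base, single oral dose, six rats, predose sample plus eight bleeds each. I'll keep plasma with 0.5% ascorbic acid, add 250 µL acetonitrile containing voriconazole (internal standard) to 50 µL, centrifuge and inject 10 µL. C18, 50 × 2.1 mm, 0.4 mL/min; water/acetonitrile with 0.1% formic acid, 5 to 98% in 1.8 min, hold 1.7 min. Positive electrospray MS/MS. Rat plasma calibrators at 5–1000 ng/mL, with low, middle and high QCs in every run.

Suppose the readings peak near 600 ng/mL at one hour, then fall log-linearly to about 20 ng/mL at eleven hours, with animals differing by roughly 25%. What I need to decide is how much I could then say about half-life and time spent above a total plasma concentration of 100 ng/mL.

A fall from 600 to 20 ng/mL is thirtyfold in ten hours, giving a rate constant of 0.34 per hour. Before trusting that, I want to consider what the handling does to the compound.

Ascorbic acid is both a reductant and an acid, so it could alter a susceptible group or shift protein binding. Nothing given points to such a reaction, the conditions are mild, and five volumes of acetonitrile release bound drug anyway. Acid and organic solvent should also help keep a lipophilic base dissolved and off the tube walls. With calibrators treated alike, a constant fractional loss cancels, and it would leave the slope untouched regardless.

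The acetonitrile also makes a strong injection solvent. Ten microlitres of roughly 83% organic entering a column holding roughly 100 µL of liquid could distort peaks. A lipophilic analyte should largely refocus at 5% organic, though, and calibrators and QCs would share and reveal any distortion.

The fast gradient could let a conjugated metabolite coelute and fragment back to parent in the source, which spiked QCs would miss. Such conjugates usually elute earlier, and I have no particular reason to suspect overlap. Even a 20% concentration bias would move the threshold crossing by only about half an hour.

I would therefore report an apparent half-life of about 2.0 hours, well supported by nearly five half-lives of decline, ending fourfold above the lowest calibrator. The curve falls through 100 ng/mL about 5.3 hours after the peak, or 6.3 hours after dosing. Since it rises through that level within the first hour, time above the threshold is roughly 5.5 to 6 hours. A 25% difference in concentration shifts this by about 0.7 to 0.8 hours, so I'd calculate it for each rat. I'd call the half-life an apparent oral value, because oral data alone don't establish whether absorption or elimination sets the slope.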